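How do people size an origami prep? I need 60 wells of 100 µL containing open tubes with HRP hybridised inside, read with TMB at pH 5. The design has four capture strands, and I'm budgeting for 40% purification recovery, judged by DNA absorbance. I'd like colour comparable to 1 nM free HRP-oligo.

Best answer: Your goal is an activity, but your purchase is a number of particles. For any loaded particle, the conversion depends on how many carry catalyst and how well it works there. Assuming one tube equals one free HRP gives 6 pmol, which could leave you badly short.

At pH 5, tubes can deliver around a fifth of the free rate with oPD and less with TMB. That isn't universal across labs: well-loaded closed cages can show 9–10 times free turnover with ABTS at pH 7.5, for reasons nobody has isolated.

Make a small batch first. Test 0.1, 0.3, 1, 5, 10, 20 and 40 nM, about 8 pmol per series, against free conjugate in your exact TMB buffer. Divide the tubes' initial rate per mole by the conjugate's to get r. Your wells need 6/r pmol. Add repeats, divide by 0.4, and order that much scaffold.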